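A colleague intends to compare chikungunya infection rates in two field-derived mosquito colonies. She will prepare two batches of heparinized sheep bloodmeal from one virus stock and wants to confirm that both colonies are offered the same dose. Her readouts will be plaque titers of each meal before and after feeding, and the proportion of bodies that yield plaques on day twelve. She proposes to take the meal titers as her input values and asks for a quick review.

The plan is sound. Batches of chikungunya in sheep blood can mislead when they are sequenced, because some yield extra low-frequency G>U calls that raise variant counts and nucleotide diversity. A diversity study would therefore compare all twelve substitution types across meals and mosquitoes before accepting its baseline.

Here, every measurement comes from a plaque assay, which counts infectious virus and involves no variant calls. She should confirm that the titers agree within her usual tolerance and use them directly as the input doses.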